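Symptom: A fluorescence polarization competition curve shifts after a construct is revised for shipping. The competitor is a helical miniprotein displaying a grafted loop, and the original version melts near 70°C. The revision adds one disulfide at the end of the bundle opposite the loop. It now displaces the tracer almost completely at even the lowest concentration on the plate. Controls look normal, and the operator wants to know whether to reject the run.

Treat tighter binding as plausible. Heat-resistant bundles can still have misaligned helices, and a remote disulfide can strengthen binding over tenfold, probably by realigning the loop. Verify concentration and exclude linked dimers on a nonreducing gel. Extend the dilutions downward, then repeat beside the original, centering each twofold series on its own midpoint and allowing time to equilibrate. Compare crosslinks at the far helix ends, near the graft junctions, and between the loop and the remaining helix. Distant sites can beat nearby ones, but how often is unknown, so assay every version.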